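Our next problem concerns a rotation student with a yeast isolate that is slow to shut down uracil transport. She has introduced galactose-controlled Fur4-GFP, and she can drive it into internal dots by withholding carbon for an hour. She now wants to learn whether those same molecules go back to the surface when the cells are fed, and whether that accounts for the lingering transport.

She should turn off the promoter with glucose before starving, then measure recovery without cycloheximide. Although the drug seems the natural way to exclude new protein, it leaves Fur4 stranded inside even vps37Δ cells, which otherwise recycle it readily. That may not hold everywhere, so she should refeed a second sample with the drug to check.

If recovery is blocked, she has a diagnostic. Starting with surface Fur4, she triggers endocytosis with uracil or cycloheximide, alongside wild type. A delay that survives the drug points to sluggish internalization. One that disappears points to recycling.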